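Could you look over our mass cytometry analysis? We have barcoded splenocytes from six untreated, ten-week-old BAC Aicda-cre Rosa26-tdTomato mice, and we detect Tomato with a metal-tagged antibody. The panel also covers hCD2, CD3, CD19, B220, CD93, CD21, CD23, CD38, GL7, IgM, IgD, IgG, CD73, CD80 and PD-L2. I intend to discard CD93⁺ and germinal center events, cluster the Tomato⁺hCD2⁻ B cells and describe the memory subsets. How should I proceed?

The CD93⁺ events you intend to discard contain your most useful control. With this driver and a sensitive reporter, some B cells recombine during development while hCD2 remains undetectable. Their naive descendants pass all your filters, whether Tomato is read by fluorescence or by mass, and could form your largest "memory subset."

First, debarcode and gate T2 cells as CD93⁺IgM-high CD23⁺ B cells. For each animal, divide their Tomato⁺ fraction by that of mature non-germinal-center B cells. The quotient roughly estimates how much mature labeling came from development, provided labeling has been steady and does not affect survival. Not every laboratory sees substantial background, so let your six files settle it.

Then cluster, but if the quotient is near one, give Tomato little weight in naming clusters. Call IgM⁻IgD⁻IgG⁺ cells switched memory. For IgM⁺ clusters, remove CD21-high CD23-low marginal zone cells and demand CD73, CD80 or PD-L2. Leave the remainder unassigned, acknowledging that it includes some real memory. If the convincing clusters are tiny, acquire more cells and keep the criteria.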